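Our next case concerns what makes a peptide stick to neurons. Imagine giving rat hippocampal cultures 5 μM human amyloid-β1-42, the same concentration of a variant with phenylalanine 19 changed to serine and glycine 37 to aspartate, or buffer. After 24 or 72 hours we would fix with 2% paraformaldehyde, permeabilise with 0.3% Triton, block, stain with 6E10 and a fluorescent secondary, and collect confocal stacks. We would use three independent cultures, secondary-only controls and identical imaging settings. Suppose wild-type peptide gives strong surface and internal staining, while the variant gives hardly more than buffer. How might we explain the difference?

Because we see the peptide only through an antibody, we should first ask whether 6E10 could be missing the variant. Its epitope lies near the amino terminus, at roughly residues 3 to 8. Both substitutions are well outside that short linear sequence, and 6E10 recognises monomeric as well as aggregated peptide. We can therefore read the weak staining as a real shortage of peptide retained on and in the cells.

Next we consider what the substitutions do. Serine at position 19 removes an aromatic side chain from the central hydrophobic cluster, while aspartate at position 37 adds a negative charge to the hydrophobic tail. Both hinder self-assembly, and both also make direct association with a membrane less favourable. Wild-type peptide readily forms oligomers, which can grip the surface through many contacts at once and then be internalised.

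Our most likely explanation is that wild-type peptide assembles into sticky forms that neurons bind and take up, whereas the variant stays largely soluble, binds poorly and is washed away.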